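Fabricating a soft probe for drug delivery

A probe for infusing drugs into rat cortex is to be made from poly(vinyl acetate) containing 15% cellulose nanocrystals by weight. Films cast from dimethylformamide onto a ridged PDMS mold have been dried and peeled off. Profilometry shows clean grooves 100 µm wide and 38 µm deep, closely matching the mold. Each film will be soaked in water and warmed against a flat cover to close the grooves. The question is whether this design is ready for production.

A faithful groove does not guarantee an open channel. Films that are simply cast and peeled lose half to three quarters of their groove depth during soaking and bonding, and swelling should not be expected to restore it. The remedy is to press the dried film before it leaves the mold.

After a week of vacuum drying at 60 °C, heat-press film and mold together between PTFE sheets at 90 °C for one hour. No standard pressure exists, so use the lowest at which test pieces survive bonding. Press the cover on its casting slab as well. Cool, demold, soak both layers overnight in deionized water at 20 °C, and bond at 50 °C for 15 minutes. The grooves start slightly shallower but hold their shape, which should be confirmed in bonded cross-sections.

The width must also be reduced to about 50 µm. The wet material is so soft that a 100 µm roof can stick to the floor after implantation, even when pressed. The exact limit depends on depth, cover thickness and wet stiffness.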